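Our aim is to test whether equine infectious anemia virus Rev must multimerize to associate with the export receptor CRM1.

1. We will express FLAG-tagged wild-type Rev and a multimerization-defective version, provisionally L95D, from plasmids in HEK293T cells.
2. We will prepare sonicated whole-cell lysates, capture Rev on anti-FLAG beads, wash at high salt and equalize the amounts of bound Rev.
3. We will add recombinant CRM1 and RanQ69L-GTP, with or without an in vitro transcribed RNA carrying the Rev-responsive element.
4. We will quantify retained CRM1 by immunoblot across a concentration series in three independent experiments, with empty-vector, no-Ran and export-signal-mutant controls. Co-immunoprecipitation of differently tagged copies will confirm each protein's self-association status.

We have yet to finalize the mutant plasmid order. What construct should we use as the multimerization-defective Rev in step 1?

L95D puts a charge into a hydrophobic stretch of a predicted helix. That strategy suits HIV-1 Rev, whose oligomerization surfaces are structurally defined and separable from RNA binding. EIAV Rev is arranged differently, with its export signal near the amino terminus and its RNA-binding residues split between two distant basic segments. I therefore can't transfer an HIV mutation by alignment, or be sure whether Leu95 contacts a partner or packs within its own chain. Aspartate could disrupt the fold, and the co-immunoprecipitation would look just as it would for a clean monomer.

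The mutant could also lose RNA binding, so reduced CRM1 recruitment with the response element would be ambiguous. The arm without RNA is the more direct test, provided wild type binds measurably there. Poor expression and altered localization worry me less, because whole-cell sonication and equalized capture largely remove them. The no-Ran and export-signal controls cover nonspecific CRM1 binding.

Does any of this call for a different construct? It would if the readout were RNA export in living cells, where Rev must reach the nucleus and recognize its RNA, and a failure at either step could be mistaken for a need to multimerize. Here Rev is recovered from whole cells, matched in amount and given CRM1 and Ran directly. It chiefly needs an available export signal, and that lies some forty residues from the substitution. A local folding change is unlikely to remove it, while the reactions without RNA keep RNA recognition out of the main comparison. A gentler substitution would risk leaving enough self-association to spoil the test.

I would order full-length L95D with the same strain background, vector and FLAG position as wild type, and run the experiment as planned, with step 4 confirming the self-association defect. If the mutant retains CRM1 normally, a simple repeat with less Rev per bead would help check that crowding on the beads is not responsible.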